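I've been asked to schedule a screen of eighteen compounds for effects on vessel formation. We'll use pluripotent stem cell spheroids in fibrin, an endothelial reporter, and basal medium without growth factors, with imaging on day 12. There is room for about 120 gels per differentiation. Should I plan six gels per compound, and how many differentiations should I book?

Before counting, I notice that every gel would sit in the same pared-down environment. If a response needs a cue I've omitted, replication only makes me surer of a false negative. Mouse pups on perfectly clean bedding may freeze instead of approaching their mother, probably because nothing smells familiar, and testing more pups wouldn't fix that.

My omitted cue is added VEGF and FGF2. Controls won't warn me, because these factors shift growth towards outward sprouting while barely changing the final amount. Yet DAPT wipes out vessels with them and leaves normal area without. I could discard a compound like that. BMP inhibition shows more strongly in basal medium, so I need both.

I'll split each six into three basal gels and three with 50 ng/mL VEGF plus 20 ng/mL FGF2, treating on days 2–12. Each plate gets both media and their own vehicles. I'll book three independent differentiations to start, accept hits from either medium, and test the compound-by-medium interaction across differentiations.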